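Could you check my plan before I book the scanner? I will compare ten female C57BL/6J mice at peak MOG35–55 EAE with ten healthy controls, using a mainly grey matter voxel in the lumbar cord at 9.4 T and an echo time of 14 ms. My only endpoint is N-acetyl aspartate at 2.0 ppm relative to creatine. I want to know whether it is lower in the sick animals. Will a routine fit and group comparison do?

Yes, they will. These spectra need extra care when the 3.56 ppm signal is read as myo-inositol and taken to show gliosis, because lumbar cord has substantial glycine at that position and fitted glycine rises at peak EAE. Your endpoint lies at 2.0 ppm, well clear of that overlap, and the creatine reference is clear of it too. Fit the spectra with your normal cord basis set, apply the same quality criteria to every mouse, and compare N-acetyl aspartate relative to creatine between the groups as you planned.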